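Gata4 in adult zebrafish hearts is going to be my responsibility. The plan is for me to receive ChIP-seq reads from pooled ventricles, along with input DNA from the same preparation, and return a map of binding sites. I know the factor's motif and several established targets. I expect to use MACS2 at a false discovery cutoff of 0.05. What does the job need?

These reads arise when an antibody enriches bound fragments from a large pool of ordinary chromatin. Input samples that pool without enrichment, and MACS2 uses it to estimate background. I can't assume this only deletes calls. With FXR in one human liver dataset, input makes the list roughly eight times longer. Should my hearts respond that way, most of my map would rest on the control.

I'll make two otherwise identical runs, with and without input, exclude known artifact regions and compare coordinates. If input contributes few new peaks, it stays. If it contributes many, I'll check its depth and compare their GATA motif frequency with matched random regions. Clear enrichment also means it stays. For mostly flat, motif-poor additions, I'll first try the no-control list stripped of input pileups.

A labmate asks, "Does anyone know why a control would create peaks?"

The cause isn't settled. Thin or patchy input might understate background, or input might reveal weak binding that is missed when the ChIP supplies its own background. I'll run both calls, and use a screened replacement only if it holds on to established targets and looks better in shape and motif content.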